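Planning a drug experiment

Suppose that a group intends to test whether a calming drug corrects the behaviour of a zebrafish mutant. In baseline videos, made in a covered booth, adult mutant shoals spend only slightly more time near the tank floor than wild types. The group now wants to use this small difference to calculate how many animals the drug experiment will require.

A genotype's effect on swimming depth can depend on the tank's surroundings. Enclosure can shrink or erase severe bottom-dwelling, and can bring out surface-dwelling in other lines. Wild types may hardly change, so they validate neither setting.

Before calculating numbers, film both genotypes enclosed and also uncovered in mid-room, using the same tank and water depth. Score all three thirds per shoal, and compare the mutant-minus-wild-type differences between settings. Design the drug experiment around the setting that shows the phenotype clearly. How commonly masking occurs is unknown, so check each line.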